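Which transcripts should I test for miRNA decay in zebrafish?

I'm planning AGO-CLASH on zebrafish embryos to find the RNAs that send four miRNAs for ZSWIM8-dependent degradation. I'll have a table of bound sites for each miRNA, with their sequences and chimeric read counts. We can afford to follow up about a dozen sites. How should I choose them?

Best answer: Among conserved, well-paired sites from mouse embryonic tissue, chimera counts poorly predict which trigger degradation in fibroblasts. Watch for this in zebrafish too. Labs' results differ, so see where known triggers active in your embryos rank by count and by 3′ pairing energy. Energy ranking is a workable default, with no proven advantage.

Enrich your libraries for the four miRNAs and retain conserved sites with perfect seeds and extensive 3′ pairing. Take each miRNA's three with the most negative 3′ energy, however rare, and test them by knockdown, then site deletion.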